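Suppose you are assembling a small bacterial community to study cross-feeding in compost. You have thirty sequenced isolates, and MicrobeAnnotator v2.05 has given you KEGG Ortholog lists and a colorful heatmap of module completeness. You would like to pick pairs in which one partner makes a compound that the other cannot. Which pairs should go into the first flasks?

Before choosing partners, drop every ortholog whose KOfam metadata gives no bit score threshold, and leave modules needing it unassessed. Why? This program counts any match to those profiles, however poor, so your supposed producer may lack the pathway. Your supposed recipient, meanwhile, may simply carry a divergent enzyme. So revisit the unfiltered search for each unlabeled protein, keeping hits with at least half the threshold score and an e-value no greater than 1e-5. Do they all point to one ortholog? Only then add it. Now redraw the heatmap and pick your pairs.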